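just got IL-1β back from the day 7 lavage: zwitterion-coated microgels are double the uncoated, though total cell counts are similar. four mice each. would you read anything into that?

I'd treat it as a lead worth checking, but not yet as evidence that the coating is inflammatory. Lavage IL-1β is noisy, and with four mice each, one animal can produce a twofold difference. Plot the individual values, check that they're comfortably above the assay's quantification limit, and compare recovered lavage volumes. If the groups overlap heavily or sit near the assay floor, I'd read very little into it.

If all four are higher, first suspect something introduced during coating, especially endotoxin, then residual reagents or aggregates. Run LAL on both microgel preparations with a spike recovery control, and check for clumping under the microscope. Contamination calls for cleaner reagents and more washing before another animal run.

Similar total counts don't rule out a real effect, because the cell mix or activation could differ. If you have material left, get a neutrophil and macrophage differential and measure IL-6 and CXCL1. Rises in neutrophils and those cytokines would make it much more convincing.

If the particles are clean and the signal holds, repeat with a fresh coating batch, around eight mice per group and a vehicle control. If the coating is a grafted brush, first check that it hasn't roughened the microgels, and shorten the chains if it has. Thick, rough brushes can worsen fibrosis, though whether they raise early IL-1β is uncertain. Keep some retrieved microgels to score cell overgrowth, since lavage misses the cells stuck to them.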